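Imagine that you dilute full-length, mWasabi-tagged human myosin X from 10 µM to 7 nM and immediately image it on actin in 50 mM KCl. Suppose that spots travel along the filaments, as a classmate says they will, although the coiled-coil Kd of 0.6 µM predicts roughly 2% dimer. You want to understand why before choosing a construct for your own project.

Is this movement to be expected?

Yes. Handled this way, the intact motor runs processively along filaments and fascin bundles without added cargo or a zipper.

Why does it happen?

The cause is unresolved. Dimers formed in the stock may last long enough to be imaged, or the small equilibrium population may supply the runs. Seeing movement does not distinguish these possibilities.

Which construct should you choose?

Neither explanation changes the choice, and neither the Kd nor autoinhibition excludes useful runs. Use full-length protein, diluted to 7 nM just before loading.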